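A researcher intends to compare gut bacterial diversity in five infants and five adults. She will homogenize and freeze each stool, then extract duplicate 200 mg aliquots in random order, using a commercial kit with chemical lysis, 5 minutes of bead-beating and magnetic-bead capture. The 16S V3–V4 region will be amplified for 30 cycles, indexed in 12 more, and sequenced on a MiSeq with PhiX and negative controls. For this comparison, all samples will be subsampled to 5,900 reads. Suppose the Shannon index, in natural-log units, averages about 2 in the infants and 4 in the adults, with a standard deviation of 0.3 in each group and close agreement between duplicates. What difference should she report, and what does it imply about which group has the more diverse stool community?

The main thing I would weigh is uneven lysis. Tough Gram-positive cells, including the bifidobacteria common in infants, can be under-recovered, and agreement between duplicates would not reveal that because both share the bias. But your Shannon values correspond to about 7 versus 55 equally abundant taxa. To erase that gap, extraction would have to hide most of the infant community or greatly inflate adult evenness. With five minutes of bead-beating and one kit throughout, shifts of a few tenths of a unit are plausible, whereas two units are not.

Subsampling to 5,900 reads will miss some rare taxa, but Shannon depends mostly on the common ones. Any loss should be greater in adults, slightly understating the difference.

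I would report that adults exceed infants by about 2 natural-log units, with a 95% confidence interval of roughly 1.6 to 2.4, using five people per group with duplicates averaged. That is about seven times the effective number of taxa, which is distinct from a count of all species present. The adults have the more diverse stool bacterial community. The exact values depend somewhat on the protocol, but the direction is secure and fits the normal maturation of the gut microbiota.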